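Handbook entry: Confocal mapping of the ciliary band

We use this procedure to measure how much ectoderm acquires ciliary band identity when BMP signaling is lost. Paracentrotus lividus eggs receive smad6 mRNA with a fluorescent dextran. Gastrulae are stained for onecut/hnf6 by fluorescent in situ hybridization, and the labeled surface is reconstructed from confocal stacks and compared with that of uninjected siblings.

The labeled area depends on which pathways the Smad6 dose blocks. Below about 180 µg/ml, BMP inhibition extends it dorsally. Above about 220 µg/ml, Nodal targets also fail and labeling covers the ectoderm.

1. Inject doses spanning both ranges, because volume and mRNA quality shift these limits.
2. Stain swimming blastulae for chordin, because this direct Nodal target reveals lost selectivity.
3. Stain siblings for msx to confirm dorsal suppression, which blocking either pathway causes.
4. Reconstruct gastrulae from a dose that removes msx but preserves chordin, or you may attribute the whole ventral territory to BMP.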